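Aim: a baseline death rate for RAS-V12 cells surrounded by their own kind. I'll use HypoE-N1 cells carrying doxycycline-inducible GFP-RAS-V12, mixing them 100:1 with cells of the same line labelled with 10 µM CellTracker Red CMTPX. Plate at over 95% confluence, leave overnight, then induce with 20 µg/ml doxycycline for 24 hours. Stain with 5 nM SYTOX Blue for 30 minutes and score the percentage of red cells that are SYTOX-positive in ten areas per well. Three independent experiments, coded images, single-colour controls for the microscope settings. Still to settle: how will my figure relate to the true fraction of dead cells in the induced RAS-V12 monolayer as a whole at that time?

Your red cells stand in for the whole monolayer, so what matters is whether they differ from their neighbours in dying or in being counted. They share the line, medium, density and doxycycline exposure. Any death caused by 20 µg/ml doxycycline therefore belongs to both your sample and the population you want to describe.

The label is one thing that would not cancel. If loading harmed the cells, they could die more often or be outcompeted by unlabelled neighbours. That would take lasting injury, though, and 10 µM CMTPX is within the usual working range, with overnight recovery before induction. I would expect little effect.

The opposite concern is that dead cells lose their red colour and drop out of the count. Soluble dye conjugates can escape through a broken membrane, but CMTPX also attaches covalently to proteins, leaving a retained signal. To halve a low death estimate, roughly half the dead labelled cells would have to become unrecognizable while the live ones stayed visible. Dimming is plausible, but disappearance on that scale is unlikely for recently dead, attached cells, provided you include dim red cells.

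SYTOX detection errors would not cancel either, since you want an absolute fraction. Your 5 nM is low, so make sure the single-colour control contains killed cells and shows clearly positive nuclei. Permeable nuclei concentrate the dye, and 30 minutes allows time for uptake. Early apoptotic cells will remain negative, as in any membrane-integrity assay.

I would expect your percentage to approximate the true dead fraction of the induced monolayer, without a large systematic bias, making it a reasonable baseline. Report it as the fraction of membrane-compromised cells present at 24 hours. Cells that have already detached or been cleared are outside both your count and the monolayer, so it does not measure cumulative death.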